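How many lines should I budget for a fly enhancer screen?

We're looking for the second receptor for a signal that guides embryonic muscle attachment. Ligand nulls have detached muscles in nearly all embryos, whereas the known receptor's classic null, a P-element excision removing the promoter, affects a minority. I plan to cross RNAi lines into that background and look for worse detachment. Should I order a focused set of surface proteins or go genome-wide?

Best answer: Hold the order, because your second receptor may not exist. A promoter excision can leave enough protein to attach most muscles, and screening that background can recover genes in the same pathway. Blot staged embryos and, if null status stays doubtful, make a coding deletion and confirm the protein is gone. Compare how often and how badly muscles detach in both alleles, ligand nulls and wild type. A deletion that equals the ligand null removes your reason for screening. If it falls short, screen surface proteins using the deletion.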